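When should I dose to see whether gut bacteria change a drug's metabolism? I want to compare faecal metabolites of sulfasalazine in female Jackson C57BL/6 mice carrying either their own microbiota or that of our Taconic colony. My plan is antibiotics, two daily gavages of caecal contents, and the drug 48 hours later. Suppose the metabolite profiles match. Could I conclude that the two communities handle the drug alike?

That conclusion wouldn't follow, because the drug would meet an unfinished Taconic community. Young antibiotic-treated Jackson females take around seven days after gavage to develop donor-like stool, and caecal contents are no quicker than faeces. A normal bacterial load offers no reassurance, as that returns within a day.

Since your readout is faecal, the simplest repair is to move the drug to at least a week after gavage. Before dosing, sequence stool 16S and check donor-specific and native variants against untreated Jackson and Taconic animals. If the calendar won't stretch, house each recipient with an untreated Taconic female of the same age and keep her there. Stool then resembles the donor's in a day, although some of that early likeness could be material in transit.

Rehearse the transfer in a few mice for four weeks, using the intended method and housing and sampling on drug day. A reciprocal arm needs its own rehearsal, since gavage can fail entirely in one direction and shared cages are no guaranteed fix.

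I would postpone the drug and give it once composition is confirmed.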